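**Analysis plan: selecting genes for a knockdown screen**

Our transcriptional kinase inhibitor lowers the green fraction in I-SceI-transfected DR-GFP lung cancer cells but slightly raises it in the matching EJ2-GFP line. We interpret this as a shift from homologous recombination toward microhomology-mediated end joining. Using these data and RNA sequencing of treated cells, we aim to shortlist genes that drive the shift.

Gene selection will wait until both lines have received inhibitor and vehicle without I-SceI, at the original dose and duration, alongside nuclease-treated wells. Drug-induced GFP could disguise inhibition of both pathways, leaving no shift to explain.

If background is stable, selection will proceed. If it increases appreciably against the nuclease-induced signal, we will set that comparison aside and measure both pathways with pre-cut, non-replicating plasmids, using intact counterparts under each treatment to correct for expression. We will then screen only if end joining still holds up while recombination falls.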